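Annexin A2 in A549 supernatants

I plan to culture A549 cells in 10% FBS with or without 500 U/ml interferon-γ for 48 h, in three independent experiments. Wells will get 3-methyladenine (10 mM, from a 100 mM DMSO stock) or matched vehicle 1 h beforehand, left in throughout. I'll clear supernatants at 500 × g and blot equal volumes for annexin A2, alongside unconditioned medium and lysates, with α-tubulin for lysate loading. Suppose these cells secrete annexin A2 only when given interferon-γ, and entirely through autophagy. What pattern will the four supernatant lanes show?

Diluting a 100 mM stock to 10 mM makes the medium 10% DMSO, roughly 1.4 M. Because the vehicle is matched, all four conditions receive this for 49 h. A549 cells generally tolerate about 0.1–0.5%, and a few percent causes substantial toxicity over two days. At 10%, injury should begin within hours, before much interferon-driven secretion develops, and extensive death should follow.

Leakage must then be compared with secretion. Annexin A2 is abundant inside these cells. If secretion exports roughly a few percent of that pool, rupture of a few percent of the cells would match it, and death of most could exceed it tenfold or more. A 500 × g spin leaves soluble protein and small debris in the supernatant. Unconditioned medium accounts only for serum background, while lysate tubulin could look even if loading is adjusted for protein.

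The four lanes will therefore most likely all contain annexin A2 at broadly similar levels, with no clean interferon induction or suppression by 3-methyladenine. The intended pattern, a band above background only with interferon-γ plus vehicle, requires healthy cells. To obtain it, dissolve 3-methyladenine directly in warm medium at 10 mM, filter it and omit the DMSO. Check LDH release or supernatant tubulin, since prolonged 3-methyladenine and interferon-γ can cause some death themselves.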